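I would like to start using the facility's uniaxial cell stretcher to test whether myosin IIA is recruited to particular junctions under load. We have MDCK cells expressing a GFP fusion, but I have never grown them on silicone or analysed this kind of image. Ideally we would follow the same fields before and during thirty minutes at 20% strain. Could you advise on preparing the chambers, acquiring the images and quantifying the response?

Begin with a pilot to check adhesion and actual strain. Plasma-treat the chambers, sterilise them and coat with fibronectin at 10 to 20 µg/ml for an hour at 37°C (collagen I also works). Seed about 150,000 cells per cm² and allow two days to form a monolayer. If it peels, couple the coating covalently with sulfo-SANPAH.

Image at 37°C in HEPES-buffered, phenol red-free medium, ideally with a dipping objective, or a long working distance lens if inverted. Add a far-red membrane dye for segmentation. Choose central fields, record five minutes of baseline, then take short z-stacks every two minutes. Fields shift and lose focus during stretch, so practise following landmarks through 5% steps, keeping the ramp consistent. Measure strain along both axes from landmark spacing, since the membrane also narrows. Include an unstretched chamber imaged identically.

Segment on the membrane channel with Cellpose or Tissue Analyzer and follow individual junctions. Measure background-subtracted myosin in a band about 1 µm wide, normalised to each junction's baseline, and plot the change against its initial angle to the stretch axis. Lengthening dilutes signal and shortening concentrates it, so check total intensity and the myosin-to-membrane ratio too. The first stretched frame is a useful reference for this geometric effect. Use chambers as replicates, across at least three days.

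Stretch also turns junctions towards its axis, which can raise a polarity score along that axis without recruitment. If you score polarity, follow each cell's amplitude (regardless of direction) and its rate of change, and analyse alignment separately. Evidence on rotation versus recruitment is mixed, so check both in your cells.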